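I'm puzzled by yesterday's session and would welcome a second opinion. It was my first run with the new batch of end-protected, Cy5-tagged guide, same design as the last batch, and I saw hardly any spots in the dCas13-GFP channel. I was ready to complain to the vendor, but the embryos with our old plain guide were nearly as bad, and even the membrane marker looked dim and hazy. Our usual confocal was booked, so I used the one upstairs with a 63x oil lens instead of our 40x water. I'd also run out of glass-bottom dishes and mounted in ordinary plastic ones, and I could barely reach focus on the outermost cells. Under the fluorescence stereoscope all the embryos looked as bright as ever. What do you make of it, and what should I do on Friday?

The plastic dishes are almost certainly the problem, made worse by the oil lens. Ordinary dish bottoms are about 1 mm thick, while these objectives expect 0.17 mm glass and have little working distance. That explains the haze and why you could barely reach focus. Oil also loses signal as you focus into watery tissue.

Your old guide and membrane marker suffered too, and the embryos were bright under the stereoscope, so I wouldn't complain to the vendor. The new batch simply hasn't had a fair test.

For Friday:

1. Borrow #1.5 glass-bottom dishes, or seal a #1.5 coverslip over a hole in a plastic dish. Mount the embryos right against the glass.
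2. Book your usual confocal and 40x water lens, with your saved settings and the correction collar checked. If you're stuck upstairs, use glass and stay in the outermost cells.
3. Inject old and new guides into the same clutch, including any of the previous Cy5 batch.
4. Check the membrane marker first, and judge spots only once it looks crisp.

If both guides give spots, carry on. If the membranes are sharp but both fail, try a fresh protein aliquot. Only if the new guide alone fails should you check its concentration and integrity on a denaturing gel, then send the vendor the comparison.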